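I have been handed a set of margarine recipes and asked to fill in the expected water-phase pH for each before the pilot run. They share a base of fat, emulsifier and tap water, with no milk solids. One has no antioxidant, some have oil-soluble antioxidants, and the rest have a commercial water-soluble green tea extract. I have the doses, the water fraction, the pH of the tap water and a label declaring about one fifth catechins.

A quick answer would put the tea recipes at pH 6 to 7, from catechin pKa values near 8, and could be two or more units too high. I would be ignoring most of the powder. The supplier may have acidified it to preserve the catechins, and tap water has little bicarbonate to resist that.

So I will check the specification for acids, carriers and solution pH, then divide each dose by the water fraction. Around 8 to 12 g/L, I will provisionally write "a little above 4". The plain and oil-soluble recipes should stay near the water's own pH.

That expectation comes from just one product, so I need to dissolve our lot in our water and measure it before anyone fixes limits. A different brand or high alkalinity could shrink the drop considerably. After production, I will separate samples at 80 °C and read the cooled water against the plain batch.

I should also request a control acidified to match, or we might credit catechins with effects of acidity.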